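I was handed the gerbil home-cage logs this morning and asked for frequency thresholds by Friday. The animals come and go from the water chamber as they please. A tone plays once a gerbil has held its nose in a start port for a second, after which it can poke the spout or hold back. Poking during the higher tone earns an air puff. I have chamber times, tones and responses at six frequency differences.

Do I need to drop brief visits? That matters when entry alone triggers the tone, because animals just passing through get scored as withholding, which inflates false alarms and thresholds. But these gerbils request each tone at the start port, so a passing visit never becomes a trial. A duration cutoff could just cost me real avoidance.

I'll keep every trial. For each animal and difference, I'll calculate (withheld trials + 0.5)/(trials + 1) for both tones over matching days, subtract the safe rate's normal quantile from the punished rate's, and find where that d′ crosses 1.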